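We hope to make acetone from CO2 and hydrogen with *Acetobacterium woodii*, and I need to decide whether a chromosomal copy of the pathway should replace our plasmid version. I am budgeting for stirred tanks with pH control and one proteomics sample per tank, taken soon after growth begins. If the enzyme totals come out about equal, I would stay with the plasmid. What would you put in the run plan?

One early sample is customary, but it misses whatever happens to expression afterward. In *Clostridium ljungdahlii* fermenters, plasmid and integrated versions of the Hex#15 alcohol pathway can go from similar enzyme totals to a nearly threefold gap by stationary phase. That makes your acetone strains worth checking.

Budget for two samples per tank, one in early exponential phase and one on entry into stationary phase. Use three tanks per strain, keeping gas and pH alike, and antibiotic too if both are resistant. Replace the plasmid only if the chromosomal version finishes with more acetone.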